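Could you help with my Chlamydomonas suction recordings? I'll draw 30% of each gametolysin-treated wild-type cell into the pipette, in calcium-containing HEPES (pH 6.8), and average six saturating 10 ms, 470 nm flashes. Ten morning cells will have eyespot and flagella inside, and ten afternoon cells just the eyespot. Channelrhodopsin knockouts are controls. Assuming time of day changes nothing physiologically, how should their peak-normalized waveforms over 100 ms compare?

A suction pipette divides the cell surface into two compartments and measures the current passing between them. Charge entering through membrane inside the pipette leaves partly through membrane in the bath, and vice versa. The same inward current therefore appears with opposite signs depending on which side of the seal its channels lie.

A saturating flash first opens channelrhodopsins over the eyespot, giving a photoreceptor current that peaks within a millisecond or two. The depolarization then triggers a brief, all-or-none calcium current in the flagella, typically within roughly 5 to 20 ms, followed by a much smaller, slower flagellar component.

Your two groups should therefore share the initial photoreceptor peak, because the eyespot is inside in both, but differ afterwards. In the morning cells, the flagellar spike will have the same sign as that peak. In the afternoon cells, with the flagella in the bath, it will point the opposite way. It should also be smaller, since only about 30% of the return current crosses the enclosed membrane, versus about 70% crossing the exposed membrane in the morning arrangement, assuming a roughly uniform surface.

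Normalizing to the photoreceptor peak cannot remove this reversal, and averaging six flashes will only broaden the spike somewhat. Knockouts lacking both channelrhodopsins should show neither current. If you want superimposable waveforms, keep the flagella on the same side of the seal in both sessions.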